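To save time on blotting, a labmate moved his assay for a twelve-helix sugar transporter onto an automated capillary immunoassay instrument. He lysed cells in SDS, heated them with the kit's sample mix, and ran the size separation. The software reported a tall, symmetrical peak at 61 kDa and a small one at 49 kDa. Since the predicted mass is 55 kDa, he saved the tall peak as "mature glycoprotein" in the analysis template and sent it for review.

That name is premature, because aggregation can happen before a sample reaches any capillary. Hot SDS, even at 65°C, can convert most of a multipass protein into a sharp species just above prediction, while the glycosylated monomer runs below it. Extract fresh membranes overnight in 1% dodecyl maltoside at 4°C, clarify, and denature in reducing SDS mix overnight at room temperature. Run both preparations together. If harsh handling enlarges the upper peak at the lower one's expense, it is probably aggregate. If it is unchanged, a glycoform remains plausible.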